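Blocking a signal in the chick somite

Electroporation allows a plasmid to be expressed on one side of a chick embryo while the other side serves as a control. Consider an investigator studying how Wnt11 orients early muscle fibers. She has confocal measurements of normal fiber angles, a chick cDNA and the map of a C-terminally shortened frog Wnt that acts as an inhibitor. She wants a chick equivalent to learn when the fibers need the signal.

Build several truncations before committing to one. Include the aligned endpoint, one about 12 residues earlier and affordable neighbors, without extra terminal residues. Alignment alone is unreliable even when it preserves the conserved cysteine, because the same shortening can strengthen one ortholog and weaken another. Electroporate equal doses, blot a shared epitope, and compare loading-normalized abundance with full-length ligand. Choose a well-accumulating construct whose phenotype resembles independent knockdown and differs from ligand excess. If both merely disorder fibers, find another readout. The evidence comes from one human-frog pair, so chick needs its own test.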